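A hasty reader can dismiss a working Cas9 guide after testing it on plasmid injected into zebrafish embryos. Whole-embryo DNA shows little editing, probably because untouched cytoplasmic copies swamp the edited nuclear ones. Isolating nuclei reveals the activity.

Similarly, resting cells can seem barely more stress-resistant than dividing cells. Many cells labelled "dividing" enter rest after treatment, survive, and lift their group's average. In each case, one label covers two populations, and a strong effect looks feeble.

**Exercise**

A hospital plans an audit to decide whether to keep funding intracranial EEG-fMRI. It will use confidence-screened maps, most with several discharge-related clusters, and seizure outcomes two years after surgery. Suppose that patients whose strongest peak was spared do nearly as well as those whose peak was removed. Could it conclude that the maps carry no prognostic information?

**Solution**

The spared group holds two populations: patients with no cluster removed, and patients with some activation removed. Like the cells that enter rest, those who lose a weaker cluster can do well and raise the average. Signal loss near electrodes may have made their important cluster look secondary. The hospital could thus discard a useful test, much like the working guide.

Here the separation needs only reclassification. Compare maps whose peak was resected with maps having no significant cluster resected, using Fisher's exact test on Engel I–II versus III–IV. Only the latter maps suggest poor outcome. Tabulate the intermediate cases, where surgery took just a weaker cluster or the main cluster's edge, as indeterminate. Because results vary between laboratories, check whether adding them back weakens prediction in this hospital's patients before judging the scan.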